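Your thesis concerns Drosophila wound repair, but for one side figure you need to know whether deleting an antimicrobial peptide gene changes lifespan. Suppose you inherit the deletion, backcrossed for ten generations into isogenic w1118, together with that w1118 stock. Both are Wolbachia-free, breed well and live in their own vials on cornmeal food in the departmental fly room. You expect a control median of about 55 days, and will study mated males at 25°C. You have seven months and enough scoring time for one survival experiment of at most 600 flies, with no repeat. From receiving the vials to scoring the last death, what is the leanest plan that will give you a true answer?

A mutant-versus-control survival comparison works when genotype is the only lasting difference between the groups. Ten backcrosses largely secure the genetic background, and Wolbachia is excluded. Numbers are also adequate, since about 200 males per genotype should resolve a lifespan difference near 10%, allowing for moderate variation between vials.

Separate maintenance breaks the remaining assumption. Each stock passes on its own gut bacteria and any persistent viruses through contaminated food and eggshells. Nora virus, for example, can persist in flies that breed well yet shorten their lives. Neither stock is known to be infected, but an unequal infection would affect every replicate vial and imitate a gene effect. An immune deletion makes that risk more pertinent, and neither randomisation nor extra flies would remove it.

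Antibiotics would leave viruses behind, while permanently germ-free culture could erase a real effect of the peptide on bacteria. Bleaching embryos removes eggshell contamination, and a shared cultured inoculum then restores comparable bacterial exposure. Inoculating with fly faeces could bring viruses back. Any bacterial differences developing after a common start can reasonably be counted as consequences of genotype.

Cleaning, two recovery generations and testing take about eight weeks, and the last death should fall within roughly another thirteen. That fits seven months, with room to bleach again before committing the only cohort.

Bleach embryos from both stocks, restore identical cultured Acetobacter and Lactobacillus, and rear two generations at matched density. Start only with stocks RT-PCR-negative for Nora and Drosophila A and C viruses. After two days' mating, house 200 males per genotype in ten coded vials each at 25°C. Transfer and score three times weekly until all die, analysing survival with vial as a random effect. This should reliably reveal a change of about 10%.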